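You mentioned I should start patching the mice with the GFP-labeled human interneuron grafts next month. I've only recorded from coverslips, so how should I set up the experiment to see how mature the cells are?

I'd record GFP cells in acute slices at roughly 2, 4 and 6 or more months after grafting, aiming for 15 to 20 cells from at least three mice per age. Human interneurons mature slowly, so don't expect fast spiking early.

1. Practice on spare adult mice first, since slice quality is the main hurdle after coverslips.
2. Perfuse with cold, carbogenated NMDG solution and cut 300 µm slices. Recover in NMDG at 34°C for about 10 minutes, then in room temperature holding ACSF for an hour.
3. Record at 32°C with 4 to 6 MΩ pipettes and potassium gluconate internal containing 0.2% biocytin. Find cells by GFP, including dim ones, then approach under IR-DIC with positive pressure.
4. Measure resting potential at break-in, then input resistance and capacitance. Keep access below about 25 MΩ.
5. Give 500 ms steps in 5 to 10 pA increments, since young cells block easily. Measure rheobase, spike width and maximum firing rate.
6. Record spontaneous EPSCs at -70 mV for five minutes.
7. Withdraw slowly, fix overnight, and stain for biocytin, HuNu and PV or somatostatin.

GFP can be silenced as neurons differentiate, even at AAVS1, so patching only green cells may understate maturity. At each age, check what fraction of HuNu+ NeuN+ cells show unamplified GFP. If many are dark, patch nonfluorescent graft cells too, confirm they're human afterward, and report them separately.

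Maturing cells show lower input resistance, more negative resting potentials, narrower spikes and more EPSCs. Patch a few host neurons each day, because unhealthy cells can look immature, and note whether each human cell sits in the core or has migrated.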